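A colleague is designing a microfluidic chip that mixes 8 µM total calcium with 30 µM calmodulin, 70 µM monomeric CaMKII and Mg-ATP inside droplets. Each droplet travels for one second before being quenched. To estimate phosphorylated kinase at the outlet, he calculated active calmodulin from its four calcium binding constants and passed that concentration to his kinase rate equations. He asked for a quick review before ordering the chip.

His estimate could be about a hundredfold too high. It assumes equilibrium loading, yet scarce calcium and a one-second transit should rarely leave both calmodulin lobes full together. Excluding partly loaded calmodulin from kinase binding offsets this only severalfold.

He should integrate calcium binding and release for each lobe, conserve total calcium, and let every state bind kinase. Paired subunits should phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one loaded lobe. These error sizes are theoretical, so he should check a quenched sample.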